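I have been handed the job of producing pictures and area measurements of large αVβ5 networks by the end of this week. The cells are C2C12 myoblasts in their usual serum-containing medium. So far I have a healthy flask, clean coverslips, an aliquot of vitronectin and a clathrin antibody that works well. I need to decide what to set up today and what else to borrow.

My instinct is to use the integrin's own ligand, but vitronectin would keep me waiting roughly ten days for large networks. I need collagen I, neutralized, spread thinly and warmed into fibrils, which should deliver them within three days. That speed is only documented qualitatively, so I will check both coatings daily.

I must also borrow αV and stonin1 antibodies and trace the interconnected areas where they overlap. Clathrin occupies only a minority of each network, so tracing it would badly understate size. I will record plaque area as its own measurement.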